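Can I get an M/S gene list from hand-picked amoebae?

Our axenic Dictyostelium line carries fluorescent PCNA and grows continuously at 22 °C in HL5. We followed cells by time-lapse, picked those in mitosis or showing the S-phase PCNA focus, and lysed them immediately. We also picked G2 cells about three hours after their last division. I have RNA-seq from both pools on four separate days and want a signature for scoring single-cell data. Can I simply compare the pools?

Best answer: Yes, the direct comparison suits this design.

Comparing dividing with nondividing Dictyostelium becomes risky when the samples come from a cold-shock release. The first division is sharp, but it poorly reproduces the normal M/S expression program, and growth transcripts are already peaking as it ends. Labeling that wave M/S can turn the signature backward. In such experiments, you would compare the lead-in to the second division, roughly 5–7 hours, with about 3 hours.

Your cells stayed at 22 °C, and each was staged individually just before lysis. There is no recovery cycle to avoid, so proceed normally.

1. Check library depth, mapping rates and sample clustering. Remove genes with too few counts to test.

2. Analyze the raw counts in DESeq2 with the design `~ day + phase`. Each pool is one observation, however many cells went into it.

3. Keep genes that are higher in M/S at an adjusted p-value below 0.05. If you want a minimum fold change, choose it before inspecting the list.

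4. Confirm that the direction is consistent across days. You should see replication and mitosis genes, and ribosomal protein genes should not dominate.

5. Score each cell in your single-cell data as the mean log-normalized expression of the signature minus that of control genes with similar abundance.

6. Validate on newly picked, reporter-staged cells that played no part in selecting the genes.

Expect some late-G2 cells to score highly, because they accumulate transcripts ahead of mitosis. The high-scoring fraction can therefore exceed the fraction you see dividing or replicating under the microscope. Take care if you later score glucose-deprived cultures, too, since those cells can express M/S genes while apparently stalled.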